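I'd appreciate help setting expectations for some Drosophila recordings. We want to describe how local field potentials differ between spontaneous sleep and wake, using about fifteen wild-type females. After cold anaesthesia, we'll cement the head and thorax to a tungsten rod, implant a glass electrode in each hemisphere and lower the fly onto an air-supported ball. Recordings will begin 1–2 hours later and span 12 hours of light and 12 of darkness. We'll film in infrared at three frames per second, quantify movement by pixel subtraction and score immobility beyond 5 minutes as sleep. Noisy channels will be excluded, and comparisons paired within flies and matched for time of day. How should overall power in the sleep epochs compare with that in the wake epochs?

Your comparison depends first on whether stillness means sleep, since a tethered fly can be motionless but awake. Five minutes is 900 consecutive frames, whereas ordinary pauses between walking and grooming last seconds to a minute or two, so most are excluded. Any remaining quiet wake would dilute the contrast. As a rough illustration, if true sleep had 60% of waking power and a quarter of your sleep epochs were mislabelled, you would measure 70%. Erasing the difference would require nearly all of them to be wrong, which is unlikely in healthy flies, especially at night.

Movement could work the other way by adding electrical artefact to wake epochs, particularly at low frequencies. Cementing the head and thorax and rejecting noisy channels limit this, although some movement-related neural activity will remain. Comparing sleep with brief, still periods between movements will show you how much of the gap depends on motion.

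I would also set the fly's reserves against the recording length. Recovery from brief chilling takes minutes, comfortably inside your 1–2 hours, but the whole session lasts about 26 hours with no feeding mentioned. Well-fed females tolerate starvation for roughly two days or more, while water loss in dry air can become serious within a day. Humidify the ball's air supply and exclude any terminal immobility, because a failing fly gives both stillness and low power. Provided flies resume normal walking after their bouts, your time-matched pairing should handle gradual decline.

You should expect lower overall field potential power during sleep than during wake, across a broad range of frequencies, without the dominant large slow waves of mammalian deep sleep. A reduction of some tens of percent is a reasonable rough expectation, varying with electrode position and time into the bout, and it should be clearest in consolidated night-time sleep.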